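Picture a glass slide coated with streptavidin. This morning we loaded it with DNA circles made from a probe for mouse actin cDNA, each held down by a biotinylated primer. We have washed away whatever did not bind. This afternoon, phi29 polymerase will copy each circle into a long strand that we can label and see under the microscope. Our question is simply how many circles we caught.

You might reach for the ordinary buffer and count the dots. But those strands would spread over the glass into dim smears, each with several peaks. You would lose some and mistake others for two or three molecules. So put PEG 4000 in while the DNA is being made, at fifteen percent. That's fifteen microliters of fifty percent stock in a fifty microliter reaction. Now you get about one bright, round dot for each circle you caught. And don't count on compaction oligonucleotides instead, because they come nowhere close.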